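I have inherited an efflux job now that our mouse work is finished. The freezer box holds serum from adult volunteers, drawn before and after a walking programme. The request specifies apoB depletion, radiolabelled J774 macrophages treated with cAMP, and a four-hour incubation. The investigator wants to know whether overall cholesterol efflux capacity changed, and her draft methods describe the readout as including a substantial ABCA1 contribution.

My first step is to match the interpretation to the source of the serum. These samples are human, so total efflux from cAMP-treated cells is the usual readout, and her description is reasonable.

I would hesitate with ordinary mouse serum. There, limited evidence suggests that ABCA1 supplies only about 1 percentage point of a 10-12% total, and expectations taken from people can inflate its share severalfold. I would need wells with and without cAMP to see that small part. With the volunteers' serum, I am carrying nothing across species, so I can proceed as requested.

1. I will add 0.4 volumes of 20% PEG 8000 to each serum, spin down the apoB lipoproteins and keep the supernatant.
2. I will give the labelled cells 0.3 mM cpt-cAMP for 16-18 hours.
3. I will apply the supernatant at 2.8%, equivalent to 2% serum, to triplicate wells for four hours. Both visits from each volunteer will share a plate, along with serum-free blanks.
4. To confirm induction, I will include lipid-free apoA-I on treated and untreated control wells. Its efflux should be several times higher with cAMP.
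5. I will count medium and cells, calculate 100 × medium counts / (medium + cell counts), and take off the blank.
6. I will average the wells for each sample and analyse the change within each person, reporting the mean change and its confidence interval. The volunteers are my replicates.

I will call the result total cholesterol efflux capacity. If she later asks exactly how much of a change came through ABCA1, I will need to run the sera on untreated cells too. Her present question concerns overall capacity, which the standard assay answers, and her methods sentence can stay as written.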